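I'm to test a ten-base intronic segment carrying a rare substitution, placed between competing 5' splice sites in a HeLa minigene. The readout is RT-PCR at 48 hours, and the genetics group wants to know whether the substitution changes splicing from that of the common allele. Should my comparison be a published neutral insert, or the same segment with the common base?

Everything will rest on one comparator that could act in its own right. When such a thing stands in for "no effect", its activity gets subtracted from the treatment's. In mice, the needle prick of a saline injection activates amygdala neurons, blurring the contrast with a painful injection. Likewise, a supposedly neutral insert can harbour an intronic element that suppresses the intron-proximal site, making real suppressors look idle.

But that error requires a comparator meant to represent inactivity, and this question has none. I'm asked about the difference between two alleles. If the common one contains a regulatory element, that belongs in the baseline, since losing it is just what we'd want to detect.

I'll use the common allele, as usual: identical junctions, triplicate transfections, and a direct comparison of distal / (distal + proximal).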